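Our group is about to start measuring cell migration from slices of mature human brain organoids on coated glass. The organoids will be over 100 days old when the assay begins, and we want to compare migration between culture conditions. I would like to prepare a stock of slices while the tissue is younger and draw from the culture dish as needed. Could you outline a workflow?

Mature organoid slices attach to coated glass when freshly cut, and fail to attach after floating for days or weeks. Your stock should therefore consist of whole organoids.

For each assay, prepare the glass first. Take only the organoids you need that day, section them at 200–250 µm, and allow 1–3 hours in the incubator before plating. Use the same timing for every culture condition. This routine gives attachment and sprouting, although it comes from bench experience without a side-by-side test against stored slices.

The price is some necrosis, which is common past about 100 days. Cortical organoids generally have less than unguided ones, and their dead centres tend to fall out during sectioning or soon afterwards. Do not throw out the resulting rings, since they attach and sprout. Early slicing would reduce the necrosis, but leave you with tissue that washes off before you can measure migration.

Count the slices still in place after the day-two medium change, and begin assessing outgrowth on day four.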